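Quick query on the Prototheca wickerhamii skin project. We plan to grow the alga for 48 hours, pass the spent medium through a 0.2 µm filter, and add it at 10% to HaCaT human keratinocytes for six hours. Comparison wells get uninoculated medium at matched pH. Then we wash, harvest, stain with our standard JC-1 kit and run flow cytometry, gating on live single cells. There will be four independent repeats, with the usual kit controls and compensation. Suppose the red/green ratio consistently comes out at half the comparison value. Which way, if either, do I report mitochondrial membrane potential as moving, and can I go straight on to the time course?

The cytometer records red and green fluorescence from each cell, and I want the voltage across the inner mitochondrial membrane. JC-1 accumulates in polarised mitochondria and forms red aggregates there, so a lower ratio normally means less polarisation. I need to ask whether anything in this treatment could halve the ratio while leaving that voltage alone.

An alga makes me think of chlorophyll contaminating the red signal, but Prototheca is nonphotosynthetic and lacks it. Algal cells could take up dye themselves, but the filter removes them. A soluble product might fluoresce, quench or bind JC-1, yet the medium is diluted tenfold and washed away before staining, so I have no specific reason to expect enough carryover for a twofold effect.

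Dying keratinocytes would lose red fluorescence and could drag down a pooled value, but I am gating on live singlets. Some may be early in apoptosis, though their depolarisation would still be real. Likewise, a halved average could reflect a modest shift in every cell or a large shift in some. That affects the description, and will be visible in the plots already collected, but does not reverse the direction. Altered dye efflux or plasma membrane potential could change loading, although nothing here points to either.

The comparison also seems fair. The pH is matched, both groups receive the same proportion of algal medium, and 90% of the keratinocyte medium remains, making nutrient depletion over six hours an unlikely explanation. The kit's uncoupler control establishes that the dye responds properly, compensation handles spillover, and four independent repeats make a staining accident implausible. Because aggregation is nonlinear, the ratio gives me a direction without giving me millivolts.

I would report that the spent medium lowers mitochondrial membrane potential in live HaCaT cells, shown by a 50% fall in the JC-1 red/green ratio. I am confident in that reading and would go straight on to the time course with the same protocol.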